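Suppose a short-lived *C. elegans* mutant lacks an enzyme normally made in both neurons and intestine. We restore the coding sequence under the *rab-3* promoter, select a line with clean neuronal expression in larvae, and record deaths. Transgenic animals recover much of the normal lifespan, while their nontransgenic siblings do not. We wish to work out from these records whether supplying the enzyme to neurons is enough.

Survival responds to enzyme made anywhere, at any relevant age. Considering these two tissues, write the gain as

G = N + I + J,

where N is the gain from neuronal expression alone, I is that from intestinal expression alone, and J is their interaction. Nontransgenic siblings lack all three terms, so comparison with them yields only the sum.

Concluding that G = N requires grounds for dropping I and J. Larval images provide none, because *rab-3* transgenes can start intestinal expression near adult day 5. Such expression can be functional, as *rab-3p::sid-1* can confer sensitivity to gut RNAi. Thus G may arise from neurons, intestine or both.

The procedure follows from the unknown terms. Image tagged enzyme on days 1, 5, 10 and later against age-matched nontransgenic worms. Since faint expression may suffice, remove the enzyme specifically from the transgenic intestine, verify removal in old animals, and remeasure survival. Persisting rescue supports N. Also try intestinal rescue alone: a similar gain shows that leakage could explain G, without proving N is zero.

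Evidence covers few constructs and gives no value for I, so it cannot simply be subtracted.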